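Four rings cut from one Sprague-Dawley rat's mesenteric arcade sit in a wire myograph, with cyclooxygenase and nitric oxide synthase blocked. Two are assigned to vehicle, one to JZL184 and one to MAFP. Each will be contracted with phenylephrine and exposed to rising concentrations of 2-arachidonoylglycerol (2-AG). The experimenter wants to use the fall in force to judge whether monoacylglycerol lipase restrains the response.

Suppose 2-AG removes a fraction r of tone and the inhibitor independently removes a fraction d. Remaining tone is (1 − r)(1 − d), so measured relaxation equals r + d(1 − r). Isolating r requires negligible d, which customary micromolar concentrations cannot guarantee.

Covalent inhibition accumulates, however, so time can replace concentration. Incubating with 300 nM JZL184 or 30 nM MAFP for 40 minutes suffices to enhance r. Higher concentrations reportedly relax these arteries, although the evidence is thin. Estimate d by comparing inhibitor alone with vehicle in contracted rings over a full curve's duration, and dilute until it vanishes.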